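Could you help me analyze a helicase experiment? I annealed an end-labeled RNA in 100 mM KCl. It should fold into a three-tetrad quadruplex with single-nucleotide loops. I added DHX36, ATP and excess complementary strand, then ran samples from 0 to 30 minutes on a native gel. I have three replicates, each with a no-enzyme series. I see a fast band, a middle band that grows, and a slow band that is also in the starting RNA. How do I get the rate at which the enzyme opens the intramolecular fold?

Intramolecular and intermolecular quadruplexes give the same duplex once trapped, so your growing band cannot tell you which one opened. Your slow band predates the protein, which rules out an enzyme complex. It may be an intermolecular form, and it could supply all the product while your very stable monomer stays folded.

1. Confirm the identities. Run folded RNA alone, a duplex marker and RNA annealed in lithium. Expect the intramolecular fold (M) to run fastest, then duplex (D), then the intermolecular form (H), which should weaken in lithium.
2. Measure every band in every lane, including time zero and controls. Calculate T = M + D + H, adding any other RNA species, then m = M/T, d = D/T and h = H/T. Leaving out H inflates the product fraction.
3. Plot all three fractions against time, with and without DHX36.
4. Calculate U(t) = 1 − m(t)/m(0). This is the number that answers your question, because it comes from the monomer's own band. Do the same for h.
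5. Test across replicates whether m falls, and whether it falls more than without enzyme. If it is flat, report no detectable intramolecular unfolding, however strong the duplex becomes. Subtracting control duplex cannot replace this test.
6. Fit each declining fraction to c + A·exp(−kt). Report k as that species' apparent rate, with its starting abundance.
7. See which loss accounts for the gain in d, and compare its rate with that of product formation.
8. If m holds steady, confirm that your enzyme works on a less stable, two-tetrad quadruplex.

Evidence for such selective unfolding is narrow, so let your own bands decide. The assay also misses openings that close before capture, and if the two folds interconvert, you will see only net changes.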